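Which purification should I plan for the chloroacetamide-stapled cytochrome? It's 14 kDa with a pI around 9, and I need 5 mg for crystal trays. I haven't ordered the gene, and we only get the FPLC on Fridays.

I would order the gene untagged and plan on gravity cation exchange, followed by gel filtration on Friday. At pI 9, your cytochrome should bind while most E. coli proteins flow through, and there is no tag to remove before crystallisation. His tagging with nickel purification can also give crosslinked dimers and oligomers with this chemistry, costing you monomer.

- Run a small expression trial, then scale for 10 to 15 mg to cover losses. A c-type cytochrome normally needs a periplasmic signal peptide and the ccm maturation genes, so check plasmid compatibility before ordering.
- On Tuesday, load the extract onto 5 to 10 mL of SP Sepharose in 20 mM phosphate, pH 6.5, diluted below 5 mS/cm. Elute in 50 mM NaCl steps up to 500 mM, following the red colour.
- On Wednesday, check stapling by intact mass, looking for a 36 Da loss. If incomplete, incubate overnight at pH 8.5 and 10 to 20 µM. Avoid DTT and mercaptoethanol, which consume chloroacetamide.
- On Friday, run Superdex 75 in 20 mM HEPES and 150 mM NaCl, pH 7.5, to remove crosslinked dimers. Pool by Soret/A280 ratio and concentrate to about 10 mg/mL.

A cleavable C-terminal His tag with gravity nickel is a fallback if expression is poor or the amber codon lies near the end, where truncated protein could fold and copurify. Ordering both versions together is cheap insurance, but compare them by reducing SDS-PAGE before scaling up, since cleaving the tag may come too late to prevent crosslinking.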